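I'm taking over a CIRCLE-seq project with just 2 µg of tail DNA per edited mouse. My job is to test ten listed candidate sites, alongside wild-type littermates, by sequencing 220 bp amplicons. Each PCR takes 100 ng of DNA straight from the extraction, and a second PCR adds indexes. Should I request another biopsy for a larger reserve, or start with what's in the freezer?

The obvious worry is mistaking sequencing errors for edits, but the littermates will show me that background, probably near 0.1%.

What makes me pause is a small sample entering a library preparation. When molecules have to survive several steps, the starting mass can greatly overstate the usable amount. In CIRCLE-seq itself, sonication can leave very few circles, perhaps because battered ends fail to accept the two adapters that each fragment needs. If I were making circles, I'd try enzymatic fragmentation before asking for tissue.

But that loss requires DNA to be broken up and then selected for successful ligation. Mine goes directly into PCR, and primers supply the adapters. There is no fragmentation step to improve, and ordinary arithmetic applies. Ten sites at 100 ng use 1 µg, leaving half for repeats. I'll start with the frozen DNA.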